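How can you tell whether a molecule was there before you prepared the sample? In unbuffered plant extracts, slight acidity changes arogenate into phenylalanine. The instrument counts this product along with the original phenylalanine, and a plant that stockpiles the precursor is wrongly reported to have a great excess of the amino acid.

Gels can mislead too. After polysulfide treatment, some protein subunits are covalently joined in twos. Adding a large label to detect sulfur modifications can separate them, probably by cleaving a weak sulfur link, so crosslinking is underestimated. Each method reports a form that it helped to create.

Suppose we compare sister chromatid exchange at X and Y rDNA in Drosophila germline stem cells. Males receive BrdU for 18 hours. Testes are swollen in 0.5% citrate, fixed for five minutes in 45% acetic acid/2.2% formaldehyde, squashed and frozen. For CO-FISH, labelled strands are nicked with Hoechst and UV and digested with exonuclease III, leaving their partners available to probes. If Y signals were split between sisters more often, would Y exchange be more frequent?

The inference assumes that a reactive early step leaves the measured property untouched. Where such a step attacks additional bonds, its products are counted along with the real ones. Fixation here corresponds to extraction or labelling, and wrongly exposed DNA to the surplus phenylalanine or separated subunits. The chemistry differs: acid probably breaks DNA so that exonuclease can digest either strand. Extra signal could mimic or mask exchanges, and since its size is unknown, we cannot assume that it cancels between X and Y.

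The comparison would be inconclusive, because even brief fixation in 45% acid can give hybridization without BrdU. Proceed as follows.

1. Make 13% acetic acid/4% formaldehyde from 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water.
2. Fix swollen testes for 4–5 minutes.
3. Carry testes without BrdU through the whole procedure.
4. Compare X and Y only if those controls are essentially blank. Otherwise, test lower acid concentrations that still give readable spreads.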